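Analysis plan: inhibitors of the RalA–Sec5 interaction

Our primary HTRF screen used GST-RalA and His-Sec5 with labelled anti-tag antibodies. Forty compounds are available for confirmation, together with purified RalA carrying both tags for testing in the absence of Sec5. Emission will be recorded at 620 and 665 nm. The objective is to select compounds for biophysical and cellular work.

Inhibition of dual-tagged RalA will not be an exclusion criterion, even at primary-assay potency, because one binding event on RalA could lower both signals.

We will add a His-GST control. Dual-tagged RalA will be titrated to the primary signal, and both controls will share one concentration, buffer and antibody mix. For dose responses in all three assays, we will calculate R = 10,000 × emission(665)/emission(620) and percent inhibition = 100 × (Rvehicle − Rcompound)/(Rvehicle − Rbackground), and inspect donor emission separately.

Compounds will be assigned as follows.

- Those inhibiting His-GST near their primary potency will be excluded.
- Those inhibiting dual-tagged RalA while sparing His-GST will advance as candidate binders.
- Those inactive in both controls will advance with their site unassigned.
- Those lacking His-GST data will be held until tested.

Both advancing groups will undergo SPR against GST-free RalA, followed by bait-normalised endogenous co-immunoprecipitation and cellular RalA assays. These checks are necessary because the candidate pattern has little validation and could also reflect denaturation or aggregation.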